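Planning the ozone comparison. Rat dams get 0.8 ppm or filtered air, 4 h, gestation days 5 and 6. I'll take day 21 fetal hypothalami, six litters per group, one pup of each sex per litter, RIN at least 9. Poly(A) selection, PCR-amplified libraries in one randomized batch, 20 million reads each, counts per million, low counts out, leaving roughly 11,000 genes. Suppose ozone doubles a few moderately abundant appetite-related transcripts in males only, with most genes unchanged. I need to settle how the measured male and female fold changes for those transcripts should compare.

Each fold change compares a transcript with itself in ozone and air fetuses of the same sex, so I need to ask which errors survive that division. Poly(A) capture, length and PCR efficiency all distort counts, but by similar factors in both groups. With intact RNA and one randomized batch, I see no plausible source of a twofold technical bias confined to exposed males.

Counts per million might not cancel if ozone changes the total RNA pool. However, if these few transcripts together make up a generous rough estimate of 0.5% of reads, doubling them gives a measured 1.99-fold change and moves everything else to 0.995. Sex-specific transcripts such as Xist occupy little of the library and appear on both sides of their own sex's comparison. At an illustrative 50 counts per million, I also have up to 1,000 reads per transcript, well clear of the filter.

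I therefore expect about twofold in males and onefold in females, or log2 changes near 1 and 0, with scatter mainly from biological variation. I would test that difference directly as an ozone-by-sex interaction, accounting for litter because the dam is exposed and the pups are siblings. The measurement should preserve the male-only doubling.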